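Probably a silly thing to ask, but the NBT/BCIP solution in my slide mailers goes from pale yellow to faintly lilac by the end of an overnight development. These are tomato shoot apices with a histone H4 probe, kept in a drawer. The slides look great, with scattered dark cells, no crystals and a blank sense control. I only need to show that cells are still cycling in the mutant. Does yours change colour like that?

A faint lilac tinge after a night in NBT/BCIP is normal. A little of the substrate converts to coloured product in solution, even in the dark. Scattered dark cells are just what histone H4 should give, since it marks cells in S phase, and with a blank sense control and no crystals, there is nothing to change. The solution would only need replacing if it turned properly purple or cloudy while the slides still needed longer.

Stop the reaction in TE for a few minutes, rinse in water and use an aqueous mountant, because ethanol and xylene can remove some of the signal. Photograph near-median sections from at least three apices each of mutant and wild type, plus the sense control, at the same settings. That will support your point that cells are still cycling in the mutant.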